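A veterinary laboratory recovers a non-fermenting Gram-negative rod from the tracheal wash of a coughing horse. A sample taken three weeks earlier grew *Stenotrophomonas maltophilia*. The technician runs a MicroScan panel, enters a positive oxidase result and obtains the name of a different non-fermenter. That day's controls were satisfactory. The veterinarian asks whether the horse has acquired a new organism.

**Why might the organism be unchanged?** Oxidase readings in *S. maltophilia* can differ between products despite satisfactory controls, and a positive entry alone can change the name.

**How should the reagent be checked?** Evidence is sparse, so compare two brands locally on controls and several confirmed *S. maltophilia*, ideally at least ten. Favor the one reading these isolates negative with correct controls.

**What should precede the report?** Retest with the second brand. If it is better verified and reads negative, recalculate using the same wells. If both read positive, retain the entry.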